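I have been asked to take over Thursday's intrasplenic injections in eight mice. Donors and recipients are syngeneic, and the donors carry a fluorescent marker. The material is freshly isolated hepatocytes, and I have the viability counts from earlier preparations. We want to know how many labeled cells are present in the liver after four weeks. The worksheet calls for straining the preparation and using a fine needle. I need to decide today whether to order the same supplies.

Does it matter that the material is so finely divided? It would if I were grafting thyroid fragments into the spleen. Those tend to vanish when minced to 0.2 mm, probably because follicles and their capillaries get damaged. With perfusion back in about two days, I would choose 0.7 mm pieces and a 20G needle, and check that choice in a pilot because labs' results are mixed.

But these are isolated hepatocytes. They have no follicles to preserve, and they are meant to travel through the splenic and portal veins and engraft in the liver as individual cells. Clumps would only increase the risk of blocking portal vessels. The worksheet is right.

I will order the usual strainers and needles. On Thursday I will strain the cells, check viability with trypan blue, and keep them cold until use. I will resuspend the approved dose gently, inject it slowly, and make sure the puncture has stopped bleeding. At four weeks, I will count fluorescent cells in sections from several liver lobes.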